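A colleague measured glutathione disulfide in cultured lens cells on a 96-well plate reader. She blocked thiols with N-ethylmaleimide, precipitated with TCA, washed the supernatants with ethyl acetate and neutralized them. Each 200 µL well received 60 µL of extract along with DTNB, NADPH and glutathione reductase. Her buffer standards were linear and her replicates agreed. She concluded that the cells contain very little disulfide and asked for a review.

Replace the ethyl acetate with three five-volume washes of 1-octanol, shaking for two minutes, spinning and discarding the upper phase each time. No drying is required.

These wells are 30% extract, so carried-over ethyl acetate can suppress most of the cycling while buffer standards run normally. Even dichloromethane loses about half the rate, and chloroform somewhat more. Barely soluble octanol should retain around 95%.

That figure is not established for these cells, so check spike recovery. Then repeat the measurement with identically processed standards before calling the disulfide low.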